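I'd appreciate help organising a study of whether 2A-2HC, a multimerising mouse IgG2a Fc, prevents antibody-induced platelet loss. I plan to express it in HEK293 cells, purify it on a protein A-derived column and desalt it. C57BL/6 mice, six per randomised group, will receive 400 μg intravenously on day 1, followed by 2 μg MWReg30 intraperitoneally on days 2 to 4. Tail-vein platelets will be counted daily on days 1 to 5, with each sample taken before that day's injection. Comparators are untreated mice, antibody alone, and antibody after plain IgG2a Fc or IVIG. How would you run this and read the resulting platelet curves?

Your sampling schedule usefully separates pretreatment from challenge: day 1 is baseline, day 2 shows the protein's effect alone, and days 3 to 5 each follow an antibody dose.

Endotoxin could lower platelets, and desalting won't remove it. However, HEK293 expression and affinity purification with clean buffers make a sufficient dose unlikely, and a meaningful early drop would show on day 2. A routine endotoxin assay is enough. Direct platelet activation by Fc multimers is also unlikely to dominate, because mouse platelets lack FcγRIIA.

I would run it as planned. Confirm multimers by size-exclusion chromatography, give plain Fc at 400 μg and IVIG at about 1–2 g/kg on day 1, and give vehicle to the antibody-only group. Take small, consistent samples into anticoagulant, rejecting clotted ones. Plot absolute counts and percentage of baseline, comparing groups across days 3 to 5. Untreated mice should stay roughly stable, antibody alone should cause a marked fall by day 3, IVIG should blunt it, and plain Fc should do little. A normal day 2 count followed by higher counts with 2A-2HC than with antibody alone indicates protection, and outperforming plain Fc supports a role for multimerisation. A late decline would suggest that the single dose is wearing off.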